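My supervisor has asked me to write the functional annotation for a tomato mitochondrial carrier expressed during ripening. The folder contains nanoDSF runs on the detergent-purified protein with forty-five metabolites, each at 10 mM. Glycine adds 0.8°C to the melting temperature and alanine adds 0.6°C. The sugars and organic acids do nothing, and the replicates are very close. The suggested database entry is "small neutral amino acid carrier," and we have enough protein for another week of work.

What would justify that entry? I need evidence that these compounds do something particular to this protein, and every run in the folder uses the same protein. Glycine and alanine can stabilize mitochondrial carriers nonspecifically by around 0.5–1°C at just 10 mM. Our shifts sit squarely in that range.

The close replicates tell me that the effect exists, but they cannot tell me its cause. The resemblance between the hits is no help, since similar molecules may share a general stabilizing action. Nor do the negatives rescue the claim. If the real substrate was never on the plate, weak general stabilizers could easily come first.

The week is therefore best spent on other carriers.

1. I will obtain several with established, unrelated substrates, preferably the ADP/ATP, phosphate and dicarboxylate carriers.
2. I will match their buffer, detergent and lipid to the tomato sample as closely as they tolerate.
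3. I will run every protein without additive and with each amino acid at 10 and 50 mM. A larger shift at 50 mM will not settle anything alone, because nonspecific stabilization can rise too.
4. I will subtract each protein's own additive-free Tm from its Tm with compound, estimating uncertainty from independent preparations.
5. I will compare proteins at each concentration. A compound stays on my list if it shifts ours while the others remain within error, or shifts ours far more. Comparable shifts throughout make it probably nonspecific.
6. I will send any survivor for liposome uptake assays, since selective binding does not prove transport. If reconstitution fails, we can seek support from mutant plants or metabolite profiles.

This effect has been described for only a few carriers and its mechanism is unsettled, so I will rely on our comparison instead of a fixed cutoff.

For now, the entry will read "substrate unknown," with a note that both shifts are compatible with nonspecific stabilization. Unless one proves selective, we need a wider library.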